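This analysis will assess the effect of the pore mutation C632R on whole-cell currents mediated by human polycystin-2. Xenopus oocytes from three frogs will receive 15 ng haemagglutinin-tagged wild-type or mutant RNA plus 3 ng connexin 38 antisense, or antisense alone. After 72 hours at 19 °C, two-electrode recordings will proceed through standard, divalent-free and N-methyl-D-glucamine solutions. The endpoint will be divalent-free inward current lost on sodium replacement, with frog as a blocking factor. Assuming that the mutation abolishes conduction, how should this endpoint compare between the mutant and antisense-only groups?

The mutant and antisense-only groups should show about the same small endpoint, with wild-type oocytes showing a larger one.

Replacing sodium with the bulky N-methyl-D-glucamine ion removes inward current through sodium-permeable pathways. A non-conducting mutant adds no such pathway, leaving only the endogenous current and leak also present in controls. Both groups receive the antisense, which suppresses the connexin 38 hemichannels that would otherwise open without divalent cations. The shared background need not be zero.

The mutant might reach the surface less efficiently than wild type, but that cannot change this prediction, because channels that pass no current contribute nothing whether they are plentiful or scarce. Surface abundance would matter for the reverse inference, from absent current to a defective pore, and that claim would need surface detection of the haemagglutinin tag.

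The mutant-minus-control difference will be estimated within frogs and reported with its confidence interval. A difference near zero, alongside a clear wild-type increase, will be read as loss of detectable polycystin-2 current.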